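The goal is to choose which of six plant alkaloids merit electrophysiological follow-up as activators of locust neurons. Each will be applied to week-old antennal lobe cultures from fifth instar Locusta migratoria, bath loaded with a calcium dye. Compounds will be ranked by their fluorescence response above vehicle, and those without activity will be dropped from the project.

Several common AM dyes barely report cytosolic calcium in these cultures, so a generic insect protocol could eliminate active alkaloids. We will therefore load Cal-520 AM, which performs well here, at 8 µM for 90 minutes at 30 °C in L15 with 10 mM HEPES (pH 7.3), after a 10-minute wash in that medium. A closing application of 5 µM calcimycin in calcium-containing medium will test whether the dye reports calcium. Only recordings with a clear ionophore response will inform the ranking, and the rest will be repeated before any compound is dropped.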